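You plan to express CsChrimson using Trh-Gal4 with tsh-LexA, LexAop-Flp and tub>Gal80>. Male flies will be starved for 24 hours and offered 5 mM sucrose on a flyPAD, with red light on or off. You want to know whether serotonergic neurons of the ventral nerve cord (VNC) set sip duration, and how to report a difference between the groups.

**Symptom.** Light lengthens sips in these flies, which invites the conclusion that the VNC is responsible.

**Problem.** The flip-out leaves a few brain neurons labeled, in the lateral subesophageal (SEL) and posterior lateral protocerebral (PLP) groups, and the light reaches them too. The SEL cells resemble sugar-responsive neurons in position and might promote feeding, although that has not been tested. Unlit controls cannot tell you which labeled group acted.

**Check.** Image the tagged CsChrimson in brains and cords from several flies of the assay genotype. Keep the same settings for full Trh-Gal4, which should show clear brain cells, and for siblings without the effector, which show background. This reveals where the channel is expressed, but not which cells alter feeding.

**Further work.** If you need a location, try blocking the remaining brain expression, and verify that it is gone with the cord pattern intact. Assay those flies starved alongside the original line, each lit and unlit.

**Reporting.** Until the groups are tested separately, write that activating the combined VNC, SEL and PLP population lengthens sips.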